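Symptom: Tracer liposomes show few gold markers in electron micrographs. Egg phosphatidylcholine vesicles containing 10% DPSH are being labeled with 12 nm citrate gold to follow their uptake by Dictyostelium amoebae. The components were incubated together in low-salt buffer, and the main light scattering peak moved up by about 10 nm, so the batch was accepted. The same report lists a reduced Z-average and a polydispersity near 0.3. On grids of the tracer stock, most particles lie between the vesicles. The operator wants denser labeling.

Likely cause: The gold was never attached. The phosphate group of DPSH gives the membrane the same negative charge as the colloid, preventing the contact needed for Au–S bonding. Free particles explain the reduced Z-average and broad distribution, and the main peak can drift upward without binding.

Remedy: Read the vesicles' zeta potential in the labeling buffer. If it is negative, remake them with phosphatidylcholine, DOTAP and DPSH at 65:25:10 by mass, and verify that the sign has reversed. Deliver 100 µL at 3 mg/mL into 220 µL of stirred colloid containing about 1 mM gold atoms. Allow two hours of stirring at room temperature. This recipe is based on DOPC, so test several gold ratios with egg lipid and reject any that aggregate.

Verification: Accept a batch when its Z-average exceeds that of unlabeled vesicles by roughly two particle diameters, no second peak remains, and polydispersity is at most about 0.2.

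Caution: DOTAP can bind gold without thiols and can change cellular uptake. Include thiol-free and gold-free controls.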